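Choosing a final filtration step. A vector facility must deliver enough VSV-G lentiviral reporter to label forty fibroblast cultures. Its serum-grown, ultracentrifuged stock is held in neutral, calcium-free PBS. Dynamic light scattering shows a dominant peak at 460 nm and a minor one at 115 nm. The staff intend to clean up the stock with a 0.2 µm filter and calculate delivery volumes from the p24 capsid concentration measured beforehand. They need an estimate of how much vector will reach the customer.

A large scattering peak in purified VSV-G vector can be the vector itself, because virions cluster when serum protein is scarce relative to virus. Assuming that the filter removes only debris could therefore overstate delivery about twofold.

Establish the state before budgeting. Measure the stock, diluent and identically processed mock at fixed attenuation and position. Titrate serum up to 10% at several vector dilutions, counting carryover and keeping pH below 7.4. Follow R, the large peak's intensity divided by the free-virus peak's intensity. It should fall as serum per virion rises. Check that anti-VSV-G antibody and magnetic beads remove the large peak.

Because serum scattering also lowers R, filter trial aliquots with and without serum. Calculate recovery as total p24 afterwards divided by total p24 beforehand, assaying both under matched serum, pH, calcium and standing time. Dispersed vector should largely pass.

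If the customer accepts serum, disperse before filtering. Otherwise, provisionally allow for losing about half. That allowance rests on limited evidence, so set final volumes from measured recovery and the filtrate's transducing titre.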